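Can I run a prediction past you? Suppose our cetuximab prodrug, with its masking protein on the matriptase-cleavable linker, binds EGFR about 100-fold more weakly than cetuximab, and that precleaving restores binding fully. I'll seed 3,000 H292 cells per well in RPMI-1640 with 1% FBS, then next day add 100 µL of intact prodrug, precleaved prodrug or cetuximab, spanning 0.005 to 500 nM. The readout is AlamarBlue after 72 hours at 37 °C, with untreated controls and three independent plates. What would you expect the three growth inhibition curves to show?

Let's start with the unmasked antibodies. H292 growth depends substantially on EGFR signalling, and low serum should make that visible. We would expect half-maximal effects at roughly 0.1 to 1 nM, putting a prodrug that binds 100-fold more weakly at roughly 10 to 100 nM.

Now we ask whether it stays masked for 72 hours. H292 cells can express matriptase, and the margin is small: about 1% fully unmasked antibody would double the apparent potency, while 10% would shrink the gap to about tenfold. Against that, we have only a few thousand cells in at least 100 µL, and their matriptase is mostly zymogen or bound by HAI-1. The 1% serum supplies little active protease and brings inhibitors too. Cleavage also accumulates gradually, so antibody released late has little time to affect growth. Some narrowing is possible, but collapse of the gap is unlikely.

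Could the cells deplete the antibody? With a few hundred thousand receptors each, 3,000 cells supply roughly 0.01 to 0.03 nM EGFR, which mainly affects our lowest doses.

So we expect the cetuximab and precleaved curves to overlap, with the intact prodrug shifted to higher concentrations by roughly two orders of magnitude. The unmasked curves should plateau at partial inhibition, since cetuximab is mainly cytostatic here. The prodrug should approach that level at the top doses, though it may not fully plateau by 500 nM. If the gap proves much smaller, we would blot the 72-hour medium for cleavage.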